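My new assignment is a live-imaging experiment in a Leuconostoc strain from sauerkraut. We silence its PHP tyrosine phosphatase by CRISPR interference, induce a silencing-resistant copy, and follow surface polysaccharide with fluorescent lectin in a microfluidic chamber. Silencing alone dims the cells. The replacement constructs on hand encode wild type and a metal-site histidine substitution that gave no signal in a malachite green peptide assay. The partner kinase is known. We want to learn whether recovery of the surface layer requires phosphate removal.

The movies can answer this only if the replacement protein cannot dephosphorylate the kinase, and malachite green on a peptide hasn't established that. A PHP enzyme with a weakened metal site may appear dead on peptides yet clear its protein partner given enough enzyme and time. Induced expression over hours of imaging could supply both. Evidence for the mismatch is limited to purified protein, so I should test ours before assuming anything.

1. I'll build several replacements, giving priority to alanine at the conserved catalytic arginine of motif III, and purify them along with wild type and the existing variant.

2. I'll obtain the kinase's catalytic domain from E. coli, checking that it already carries phosphotyrosine.

3. I'll establish the reaction with wild type, beginning with 5 µg each of enzyme and kinase, 50 µl, 1 mM manganese chloride, pH 8, and two hours at 37°C. Neutral pH may hide activity, so pH and metal get adjusted here.

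4. I'll run all variants beside wild-type, EDTA-treated, and phosphatase-free reactions, then immunoblot. Each lane's phosphotyrosine signal gets divided by its total kinase signal, and that number by the corresponding phosphatase-free number.

5. I'll take forward only a variant whose result is still about one after prolonged incubation. This is the deciding step, and the arginine mutant has to pass it too. Any ranking of the active variants will need brief reactions with diluted enzyme.

6. I'll verify that the chosen protein folds and accumulates like wild type, and blot for kinase phosphorylation under imaging conditions. An empty-vector strain must stay dim, because leftover native phosphatase could also produce recovery.

If wild type brightens the cells and the verified variant doesn't, I'll report that phosphate removal is probably needed. If both brighten them, I'll suggest a noncatalytic contribution only if the kinase remains hyperphosphorylated in the variant strain.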